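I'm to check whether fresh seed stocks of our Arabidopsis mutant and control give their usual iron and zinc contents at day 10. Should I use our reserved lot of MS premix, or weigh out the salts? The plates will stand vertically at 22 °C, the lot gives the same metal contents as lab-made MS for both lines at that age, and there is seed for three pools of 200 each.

A ready-made mixture in a sensitive comparison makes me wonder what else is in it, since an unstated ingredient can pass for a biological difference. Some MS premix carries citrate, which can pull seedling iron down and move zinc unequally between genotypes. I wouldn't want to blame that on the seed.

But it could mislead me only if this powder gave different results from the standard formula. Agreement with lab-made medium is exactly the test of that, and it holds for this lot, these lines, these metals and this harvest age. I'm changing none of them, so weighing salts would gain me nothing.

I'll use the reserved premix at pH 5.7, harvest the three pools per line on day 10, and compare them with our usual values.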